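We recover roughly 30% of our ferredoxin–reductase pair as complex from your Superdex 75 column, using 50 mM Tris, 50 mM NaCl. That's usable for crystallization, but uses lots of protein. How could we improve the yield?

My best bet is that the complex dissociates as it dilutes on the column, since these pairs usually bind transiently and largely through charge. I'd try the following, in order.

1. Skip gel filtration of the complex. Polish each protein separately, mix at 1.2 ferredoxins per reductase, and set drops at 10 to 20 mg/mL. At that concentration, even a micromolar interaction is mostly bound. Favour low-salt PEG screens, and check washed crystals for both proteins.

2. If you need the column, go nearly salt-free, since both NaCl and Tris screen the attraction. Dialyse both proteins into 20 mM HEPES pH 7.2, 5 mM NaCl, checking solubility on an aliquot first, then mix and run in that. Tolerance varies, so step the salt up to find your limit. A high-salt wash recovers protein stuck to the resin. Low salt encourages nonspecific binding, so check stoichiometry by native mass spectrometry in 5 mM ammonium acetate.

3. Load a more concentrated sample, ideally 100 to 250 µL on a 24 mL column, with a two- to threefold excess of ferredoxin. Save the free proteins for reuse.

4. Check cofactor content, because apoprotein may bind poorly. Compare each protein's visible absorbance to A280 ratio with your best prep, and repurify by anion exchange if it's low.

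To tell the causes apart, rerun some of the complex peak. If it splits again, dissociation is the limit. If it holds and the leftovers won't bind fresh partner, you have inactive protein.

Should the pair remain too weak, EDC crosslinking (start at 2 to 5 mM, in MES or HEPES) or a flexibly linked fusion can hold it together, though either may bias the orientation.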